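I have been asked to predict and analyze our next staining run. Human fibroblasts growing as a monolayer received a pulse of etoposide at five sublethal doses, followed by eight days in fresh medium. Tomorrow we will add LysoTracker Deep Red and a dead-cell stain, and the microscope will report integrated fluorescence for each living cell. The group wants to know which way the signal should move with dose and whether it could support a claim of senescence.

The usual approach is to expect more LysoTracker signal with more senescence, and its flaw is that a summed signal also depends on how much living material is present. That matters in intact spheroids treated for a few days. There, Deep Red labels the viable outer layers, so the total falls along with ATP even if arrested cells brighten slightly.

Do I have that problem? My cells are in a monolayer, and I get one value per living cell. Having fewer cells in a well will not subtract from that value. Eight days also gives senescent cells time to expand their lysosomal compartment. I can go ahead with the ordinary prediction of a rise with dose, perhaps reaching a plateau.

I will keep loading time and exposure constant, subtract background, and exclude dead cells. Then I will divide each well's median fluorescence per cell by the vehicle median. Other stresses can enlarge lysosomes too, so I will check senescence-associated β-galactosidase and loss of EdU incorporation before calling the cells senescent.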